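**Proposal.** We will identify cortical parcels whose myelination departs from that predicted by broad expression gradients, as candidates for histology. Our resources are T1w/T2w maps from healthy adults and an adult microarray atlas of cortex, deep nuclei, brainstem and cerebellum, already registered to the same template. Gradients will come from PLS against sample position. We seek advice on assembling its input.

**Review.** Misregistration is the obvious concern, but the shared template deals with that.

More consequential is that the question concerns one compartment while the data extend well past it. Estimating a broad trend within a homogeneous compartment forfeits the outside contrasts that help define it, and whatever the estimate misses ends up in the residuals.

Cortical expression probably follows axes spanning the brain. A fit confined to cortex tends to explain less myelination, so ordinary parcels could look exceptional and be sent for histology.

Please specify that all structures enter the PLS, with cortex selected only for surface projection. Correct donors across structures together, fit against standardized (|x|, y, z), and cross-validate the component count. Then regress parcel T1w/T2w on the cortical scores jointly and rank the residuals. Support for this choice is limited to one atlas, so include a cortex-only control, bootstrap the R² difference, and report which candidates change.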